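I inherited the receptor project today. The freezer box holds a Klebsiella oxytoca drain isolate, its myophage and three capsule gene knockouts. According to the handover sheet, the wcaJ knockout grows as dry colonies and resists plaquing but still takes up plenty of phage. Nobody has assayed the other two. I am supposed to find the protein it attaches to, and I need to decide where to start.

I can't assume there is such a protein. Dry, resistant cells may still carry long polysaccharide, even without wcaJ. Findings on this conflict, so I'll check ours. I'll extract polysaccharide from equal cell numbers of the parent and all three knockouts, then compare sizes on an alcian blue gel. I'll also titre free phage from density-matched knockouts at 10 and 60 minutes against cell-free controls. If only those with large polymer keep binding, that polymer becomes my main suspect. If one binds with none detectable, I'll start looking for another receptor.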